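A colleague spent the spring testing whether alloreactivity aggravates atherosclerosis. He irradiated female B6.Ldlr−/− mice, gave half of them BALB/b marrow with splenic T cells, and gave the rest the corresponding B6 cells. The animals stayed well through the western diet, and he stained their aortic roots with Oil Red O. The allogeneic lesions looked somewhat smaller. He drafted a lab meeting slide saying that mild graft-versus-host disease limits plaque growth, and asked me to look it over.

Repeat the experiment with BALB/b marrow in both main groups, adding T cells to only one. Mouse marrow alone causes little graft-versus-host disease, so it gives a baseline with the right donor genetics.

The present design changes two things together. It introduces a mismatch, and it installs macrophages from a strain that resists atherosclerosis. The second change may be the stronger, so his slides could look exactly like this even if the T cells were enlarging lesions. The claim of protection should come off.

Alongside the new groups, he should run B6 marrow with and without B6 T cells, purely to see whether extra T cells matter without a mismatch. For each donor, he should subtract mean marrow-only plaque area from the mean with T cells, then test the donor-by-T-cell interaction. An increase confined to BALB/b would implicate alloreactivity, possibly acting through cholesterol, which he should measure.

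Published findings disagree, and donor background remains a likely but unproven explanation. Comparing his two marrow-only groups will show how large the donor effect is in his colony.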